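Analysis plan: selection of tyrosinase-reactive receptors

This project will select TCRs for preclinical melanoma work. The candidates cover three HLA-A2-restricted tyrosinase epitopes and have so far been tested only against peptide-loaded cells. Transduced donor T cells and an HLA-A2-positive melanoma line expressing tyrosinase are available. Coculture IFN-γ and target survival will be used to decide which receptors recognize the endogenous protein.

No receptor will be excluded solely because the available line fails to activate it. A line may display one epitope adequately and another too sparsely, and peptide loading bypasses processing.

The initial panel will therefore include melanoma cells with low and high tyrosinase expression, plus unrelated HLA-A2-positive cells transfected with full-length, epitope-matched tyrosinase. Each background will have an antigen-negative counterpart. TCR-positive effectors will be titrated from 1:1 to 1:50.

Each pairing of target and epitope will be classed as evaluable once any receptor against that epitope responds antigen-specifically. Exclusion will require failure in an evaluable pairing or reactivity to antigen-negative cells. Epitopes without responders will be retested with increased expression and another background.

Survivors will be ranked within epitopes by peptide sensitivity and function in purified CD4 cells, then confirmed on unmodified melanoma cells.

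This precaution rests on limited evidence from one hepatitis B epitope. To investigate discordant targets here, we will vary expression within one background, then compare backgrounds using the same construct at similar antigen and HLA levels.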